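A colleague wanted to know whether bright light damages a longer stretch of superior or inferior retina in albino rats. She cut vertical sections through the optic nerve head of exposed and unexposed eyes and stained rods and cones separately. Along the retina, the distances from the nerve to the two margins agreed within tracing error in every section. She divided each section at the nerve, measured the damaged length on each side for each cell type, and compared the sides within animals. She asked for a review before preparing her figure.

Her analysis is appropriate. Dividing at the nerve goes wrong when the nerve is displaced from the middle of the retinal arc and damage falls between those two points. That happens in light-lesioned zebrafish, where the nerve is ventral and a central band of rod loss can be called dorsal even though most of it is in the ventral half. There, each subtype's lesion must be measured from the arc's midpoint. In her sections, the nerve is equally far from both margins. It already marks the midpoint, and there is no intervening stretch to misassign.

She can therefore finish in the usual way.

1. Keep the nerve as the origin, and use the orientation mark made at dissection to identify the superior side.
2. Apply one damage criterion throughout for each marker. For graded rod loss, a reduction of at least 50% in rhodopsin signal is a workable choice. Take normal signal from matching positions in unexposed eyes, since staining can vary across healthy retina.
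3. Follow the curve of the retina from the nerve to each margin, adding up the length that meets the criterion. Keep rods and cones separate, because their lesions need not coincide.
4. Divide each damaged length by the length of that side and multiply by 100.
5. Average replicate sections within each rat, subtract the inferior percentage from the superior percentage, and report the mean paired difference with its confidence interval. The rat is the independent unit.

The legend should say that these values describe how far the damage extends in the plane sampled. If she also wants the fraction of cells lost, she should count cells at matched distances on either side and compare them with controls. Her existing measurements can go into the figure with their superior and inferior labels unchanged.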